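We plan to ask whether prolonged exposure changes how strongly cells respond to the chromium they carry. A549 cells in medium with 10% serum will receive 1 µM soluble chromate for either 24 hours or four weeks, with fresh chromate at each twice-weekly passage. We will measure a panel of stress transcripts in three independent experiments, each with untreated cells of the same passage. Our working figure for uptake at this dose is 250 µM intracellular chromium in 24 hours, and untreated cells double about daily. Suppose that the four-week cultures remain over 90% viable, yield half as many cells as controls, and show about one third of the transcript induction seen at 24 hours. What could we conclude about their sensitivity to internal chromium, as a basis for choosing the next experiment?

My first thought is that the cells have become less sensitive, but that requires them to carry at least as much chromium at four weeks as at 24 hours. Do they?

Chromate is reduced and trapped inside cells, so I might expect accumulation. Division dilutes it, though. With constant uptake and daily doubling, the first day takes cells halfway to a plateau of about 2 × 250 = 500 µM. Slower growth would raise that, but a halved yield means just one lost doubling, out of 28 if cumulative or 3.5 if per passage. Continued growth and high viability also argue against cells too sick to transcribe.

Could the supply run short? Assuming 2 pL per cell, each takes up 250 µM × 2 pL = 0.5 fmol in the first day. A millilitre holds 1 nmol, so half a million cells in that volume would remove 500,000 × 0.5 fmol = 0.25 nmol daily. Over three or four days, depletion could be substantial. Four weeks could also select for reduced uptake through sulfate transporters. Nothing stated excludes either, so cells with unchanged sensitivity might simply contain less chromium.

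Even equal totals might mislead me, because much of the stress arises during chromate reduction, whereas old, bound Cr(III) may be comparatively inert.

I would therefore conclude only that the response to this dosing regimen is smaller. I am confident that sensitivity to internal chromium remains undetermined, and I tentatively expect reduced recent uptake to explain part of the difference.

Next I would give four-week and passage-matched control cells a fresh 24-hour chromate dose series, at equal density and medium volume. I would measure transcripts and chromium per cell volume, by ICP-MS of washed cells, before and after the challenge. Less response for the same newly acquired chromium would support desensitization, while overlapping curves would point to delivery.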